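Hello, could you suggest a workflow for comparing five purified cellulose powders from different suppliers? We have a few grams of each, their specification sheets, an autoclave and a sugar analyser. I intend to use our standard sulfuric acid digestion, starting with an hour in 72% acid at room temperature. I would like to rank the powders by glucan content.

Establish that each powder dissolves before ranking them, or a resistant one will appear poorer in glucan than it is. One batch of Emcocel HD90 leaves residue under your conditions. How widely this occurs is unknown, and your specification sheets won't reliably predict it.

Digest dried triplicates of every powder with Avicel PH-101 as the control. Spin the tubes and look for pellets. Convert the sugars to polymer masses, using 0.90 for hexoses and 0.88 for pentoses, and compare their sum with the dry mass. Don't rescale to 100% first, because that erases the warning. Allow for several per cent of replicate scatter, and exclude moisture, lignin, extractives and degradation as explanations for a deficit.

Keep your present results for powders that leave no pellet and match Avicel's recovery. Repeat the others with both ball-milling and a four-hour room-temperature swell, which considerably improves Emcocel's glucose recovery. Accept the repeat wherever glucose increases without xylose or mannose dropping. Then rank by glucan per dry mass, listing each powder's treatment and unaccounted mass.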